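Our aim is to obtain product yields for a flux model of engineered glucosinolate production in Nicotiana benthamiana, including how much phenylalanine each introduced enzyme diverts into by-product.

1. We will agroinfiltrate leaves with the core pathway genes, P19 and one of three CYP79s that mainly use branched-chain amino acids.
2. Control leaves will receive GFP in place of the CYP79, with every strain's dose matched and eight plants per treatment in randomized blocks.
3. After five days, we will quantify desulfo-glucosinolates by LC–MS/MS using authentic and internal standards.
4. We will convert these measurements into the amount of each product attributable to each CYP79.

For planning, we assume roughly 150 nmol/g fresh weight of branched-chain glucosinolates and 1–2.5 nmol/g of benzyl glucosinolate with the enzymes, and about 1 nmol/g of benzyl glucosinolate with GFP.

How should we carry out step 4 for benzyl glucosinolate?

The GFP background is between 40 and 100 percent of the expected benzyl signal, so the answer depends heavily on what I subtract. Matched strain doses and randomized blocks should take care of unequal delivery and plant variation, and the standards should cover analytical recovery. That makes subtracting the GFP value tempting.

But I need to know whether that background stays at 1 nmol/g when a CYP79 is present. It presumably arises because the plant makes some phenylacetaldoxime, which the core enzymes carry through to glucosinolate. In GFP leaves, those enzymes have little else to do. With a CYP79, they also handle about 150 nmol/g of branched-chain product, and competition could leave more phenylacetaldoxime to be glycosylated or otherwise consumed by the host. I would never see that portion as a desulfo-glucosinolate.

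Suppose conversion fell by half. A reading of 1 nmol/g would then contain 0.5 from the plant and 0.5 from the introduced enzyme, yet subtraction would assign the enzyme nothing. The core pathway may have spare capacity, but nothing in the outline establishes that. Even without competition, the finished product could understate the phenylalanine diverted, because intermediates can be lost along the way.

Would labelled phenylalanine help? Both sources would use it, so I could not tell them apart. An inactive CYP79 would match the protein burden but supply no competing oximes. Labelled phenylacetaldoxime is more useful, because it enters where the two sources meet and shows how much reaches glucosinolate in each treatment.

I am confident that subtraction alone gives only the net change in benzyl glucosinolate. For step 4, I would therefore feed a trace dose of labelled phenylacetaldoxime to parallel leaves of all four treatments during production. Multiply the GFP background by each treatment's conversion relative to GFP, then subtract that adjusted background to estimate the product attributable to the CYP79. Dividing the result by that treatment's fractional conversion estimates the phenylalanine diverted. Since fed oxime may not behave exactly like oxime made in the cell, and host oxime supply is still assumed constant, enter the result in the model as a range, allowing zero where the uncertainty includes it.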